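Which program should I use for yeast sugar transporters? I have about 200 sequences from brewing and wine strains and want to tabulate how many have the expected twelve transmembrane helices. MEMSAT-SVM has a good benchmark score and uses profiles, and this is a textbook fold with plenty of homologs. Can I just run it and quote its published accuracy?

Best answer: That accuracy may not apply, whatever the fold or number of homologs. Benchmarks use dissimilar proteins, while your transporters can all trigger the same mistake. Run several different predictors on well-characterized members of each large subfamily, using your actual pipeline, and record the fraction each gets right. For the table, prefer curated counts or a consensus constrained by experimental topology, weighting tools by accuracy (0 to 1) and experiments by about 20. The evidence comes from GPCRs and differs between labs, so let your test show whether transporters suffer too.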